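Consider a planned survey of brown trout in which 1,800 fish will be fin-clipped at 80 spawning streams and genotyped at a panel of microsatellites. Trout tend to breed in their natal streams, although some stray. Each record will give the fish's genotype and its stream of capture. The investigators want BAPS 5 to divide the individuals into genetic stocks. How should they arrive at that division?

The stream labels already supply a plausible grouping, because homing makes fish from one stream tend to share a gene pool.

Let L(P) be the log marginal likelihood of partition P. Any partition S of streams also partitions the fish. For identical fish, loci and model, and a ceiling K that admits S, it follows that

max L(P) over fish partitions ≥ L(S).

Under the default uniform prior, L ranks partitions by posterior probability. A search ending below L(S) has therefore missed the optimum, however far its cluster count lies below K.

Modest ceilings cause such misses in large, worldwide human microsatellite data. That is not established for trout, but the bound is cheap to obtain. Cluster the streams ten times at K = 30 and call the best partition S. Since reassigning strays can improve it, cluster the fish next, starting from S if possible. Otherwise, raise K while the best score stays below L(S), into the high hundreds and past 900 if necessary. Once it reaches or exceeds L(S), report that partition as the stocks.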